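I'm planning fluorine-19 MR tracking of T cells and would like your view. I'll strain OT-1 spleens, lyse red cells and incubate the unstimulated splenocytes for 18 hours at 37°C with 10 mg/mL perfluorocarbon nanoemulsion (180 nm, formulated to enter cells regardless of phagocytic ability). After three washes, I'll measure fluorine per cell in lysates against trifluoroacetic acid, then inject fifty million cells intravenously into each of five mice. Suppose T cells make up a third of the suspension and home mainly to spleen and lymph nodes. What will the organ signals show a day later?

I'd expect signal mainly in the liver and spleen, perhaps with some in the lungs, but it will show where the label from a mixed population ended up, and you won't be able to read it as T-cell homing.

What bothers me is that nothing here selects for T cells. The emulsion enters cells regardless of type, so the other two thirds, mostly B cells with some myeloid cells, get labelled too. Even with equal uptake, only about 17 million of your fifty million cells would be T cells, carrying a third of the fluorine. Their share is probably lower, since resting lymphocytes have little cytoplasm, while macrophages and dendritic cells can take up much more. The lysate measurement averages over all of them, so it can't correct for that.

Could the others simply follow the T cells? B cells do go to spleen and nodes, but that only adds signal you can't distinguish. Myeloid cells tend to lodge in lung and liver, and cells dying after a night without stimulation will be cleared by liver and spleen, taking their label along. So the liver could look prominent even with perfectly normal T-cell homing, while small nodes may fall below detection.

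I'd purify the T cells by negative selection before labelling, support them with IL-7, and check viability and fluorine per cell in that fraction. Peptide activation and expansion would also give you mostly T cells, though it would change their homing.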